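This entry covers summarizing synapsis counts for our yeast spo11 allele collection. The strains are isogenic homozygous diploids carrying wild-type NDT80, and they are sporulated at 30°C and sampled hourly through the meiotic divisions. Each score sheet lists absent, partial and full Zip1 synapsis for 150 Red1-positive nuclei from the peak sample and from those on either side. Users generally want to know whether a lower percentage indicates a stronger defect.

1. Read the genotype and culture record first. Prolonged prophase arrest, as in an ndt80 deletion, can greatly increase synapsis for some weak alleles while doing little for others. These cultures have functional NDT80 and proceed into the divisions, so that concern does not apply. Use the counts as recorded.
2. Add the partial and full counts from the peak sample and divide by 150. This gives the frequency of synapsis among prophase nuclei, so cells that never entered meiosis do not dilute it.
3. Divide the full count by the sum of partial and full, provided that sum exceeds zero. This shows how often synapsis is complete where it is present.
4. Calculate both values for each independent culture and show their spread, because small differences between alleles may reflect sampling or culture variation.
5. Compare the flanking samples, since a real difference should survive a small shift in harvest time.
6. Rank the alleles directly. A consistently lower percentage indicates a stronger synapsis defect at 30°C. State that temperature, because many alleles behave worse in the cold.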